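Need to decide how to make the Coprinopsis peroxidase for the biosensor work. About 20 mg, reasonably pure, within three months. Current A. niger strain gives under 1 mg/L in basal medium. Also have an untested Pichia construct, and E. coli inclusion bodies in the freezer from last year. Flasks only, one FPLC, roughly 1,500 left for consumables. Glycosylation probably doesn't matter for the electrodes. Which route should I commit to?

Commit to Pichia. This peroxidase secretes well from it, and even 10 mg/L would cover you with about 4 L, allowing for losses. Your Aspergillus would need 40 L or more in basal medium.

Sequence the construct, then screen 10 to 20 clones with ABTS against an empty host. Induce in baffled flasks of BMMY, pH 6, at 25 °C, adding 0.5 to 1% methanol daily for four to five days, and compare with and without 10 to 20 µM hemin. Concentrate, desalt and purify by anion exchange, keeping azide out of your buffers. Aim for an A405/A280 above 2.

If you have under 5 mg/L by week five, screen refolding of the inclusion bodies with urea, calcium, glutathione and hemin. Yields are often low, but it becomes the better route if you need unglycosylated enzyme for direct electron transfer. Also try your Aspergillus with 5 g/L soy protein, which can boost manganese peroxidase in that host. It complicates purification and results vary, so check a few flasks first.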